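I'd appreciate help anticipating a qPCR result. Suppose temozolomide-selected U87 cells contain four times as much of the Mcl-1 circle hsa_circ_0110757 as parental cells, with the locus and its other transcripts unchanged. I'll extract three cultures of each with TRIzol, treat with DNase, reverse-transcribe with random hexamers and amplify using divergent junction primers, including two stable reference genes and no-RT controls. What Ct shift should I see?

The Ct responds to the number of amplifiable cDNA copies carrying the back-splice junction. Random hexamers can prime a circle, and divergent primers face away from each other on ordinary MCL1 mRNA and genomic DNA. If the circle were absent, there should be little or no correct product.

Something else could still contribute, such as template switching on linear RNA, mispriming or an overlapping circle, and no-RT controls would not reveal these RNA-derived products. Because the other transcripts are unchanged, they would add a constant background and compress the shift. A background equal to the parental circle signal would turn fourfold into 2.5-fold, or about 1.3 cycles, whereas a 10% background would still leave about 1.9 cycles. With junction-specific primers, a large background is unlikely, and nothing here points to one. A single product with the expected junction sequence would support that specificity.

Reverse transcriptase can also travel around a circle repeatedly, making several junction copies from one molecule. This can inflate absolute counts, but the same circle is copied under the same conditions in both lines, so the factor should cancel in the ratio.

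The selected cells should therefore cross threshold about two cycles earlier than the parental cells after reference normalisation, giving a ΔΔCt of about −2. At 90% amplification efficiency, the shift would be about 2.2 cycles. With equal RNA input, the reference Cts should be essentially unchanged, and the no-RT controls should be negative or very late.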